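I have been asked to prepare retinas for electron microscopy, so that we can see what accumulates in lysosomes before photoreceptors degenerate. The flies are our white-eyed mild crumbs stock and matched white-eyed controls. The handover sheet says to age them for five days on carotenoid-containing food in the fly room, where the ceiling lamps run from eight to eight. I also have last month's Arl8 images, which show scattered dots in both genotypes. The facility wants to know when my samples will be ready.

Those scattered control dots bother me, because I would expect rows near the rhabdomere bases. This phenotype needs light, and ceiling lamps may leave me sectioning retinas that never developed it. I'll age fresh adults for five days at 25°C, with 2,100–2,500 lux at the vials and 12-hour dark nights. That schedule should spare this allele's retina, though other mutants would need their own pilot. Nobody knows the minimum brightness, so I'll stain siblings first. I'll book once I see control rows, enlarged mutant compartments and intact rhabdomeres.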